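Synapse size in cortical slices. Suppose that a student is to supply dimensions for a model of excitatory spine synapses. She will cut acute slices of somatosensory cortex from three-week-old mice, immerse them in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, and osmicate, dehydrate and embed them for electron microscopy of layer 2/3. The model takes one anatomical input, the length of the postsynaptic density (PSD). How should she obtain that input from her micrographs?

Preparation becomes a concern when a model needs absolute spine head size. Heads in such slices come out roughly a fifth narrower after fixation and dehydration than after high-pressure freezing, although laboratories differ, so a conclusion sensitive to that gap calls for a local comparison with frozen tissue.

This model uses only PSD length, which shows no detectable difference between the preparations. Enlarging it would introduce an error. The student should trace each PSD along the membrane, convert pixels to nanometres, summarize the lengths by animal, and enter them uncorrected.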